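Read hastily, ancient dental plaque says that a gum bacterium acquired its virulence genes recently. But older samples more often hold a sister species that lacks those genes, and its DNA gets assigned to the familiar organism. A change in which species is sampled passes for evolution.

My other reading was on young minipigs. Cortex labelled near the outer side of a skull opening can be hidden months later, because the bone remodels and the brain tilts. The label seems to have failed when the opening simply frames different tissue. In both cases, the portion on view changes and the whole gets the blame.

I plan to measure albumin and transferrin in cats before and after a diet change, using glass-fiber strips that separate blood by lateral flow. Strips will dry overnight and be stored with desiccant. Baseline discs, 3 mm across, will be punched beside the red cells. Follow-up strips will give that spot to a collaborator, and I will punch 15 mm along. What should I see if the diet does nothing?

My two visits look at different places, so any difference between those places will be booked as change over time. The punch is my skull opening, and the two stretches of strip are my two species.

The analogy can't give a direction, but experience with human blood can. For unknown reasons, the first 5 mm past the red cells can yield nearly twice as much protein per area as the rest. I therefore suspect that both proteins will falsely appear to fall.

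Cat blood needs its own map, from consecutive 5 mm sections of triplicate strips from two animals. If it agrees, I'll leave out the first 5 mm and extract one piece from 5 to 20 mm at both visits, giving the collaborator a separate strip. I'll correct shared offsets between replicates by normalizing to total protein, and keep the raw values in case the diet changes that total.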